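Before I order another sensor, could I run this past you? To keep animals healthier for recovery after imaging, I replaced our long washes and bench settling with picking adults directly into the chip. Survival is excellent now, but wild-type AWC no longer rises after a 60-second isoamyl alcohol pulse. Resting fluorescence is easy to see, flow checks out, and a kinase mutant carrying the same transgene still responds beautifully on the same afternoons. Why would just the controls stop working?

Hold off on the sensor. My best bet is that dropping the washes and settling also removed the time off food. In wild-type adults straight from the lawn, the AWC rise after a one-minute pulse can be absent altogether, and stronger odor is unlikely to restore it. Your mutant may have lost that feeding control, as happens without the kinase CMK-1, so it responds fed or starved. Its responses show that the sensor and rig work.

The need for time off food varies between labs and has no established minimum, so check it on your rig. Pick adults onto an unseeded plate, let them crawl clear of bacteria, then move them to a second one. Compare both genotypes at about 0, 30 and 60 minutes off food, counting time in the chip and interleaving ten or so worms per condition, and include your old interval if it was longer. If wild type recovers with waiting, adopt the shortest reliable interval for every strain. Record without odor too, since long starvation may increase spontaneous activity. Crawling on agar should preserve your good survival.

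The next possibility is bacteria carried into the chip, whose odor could mask removal of yours. In that case, one brief rinse should restore responses without a wait. If neither helps, run the old preparation alongside. Should that fail too, thaw fresh wild type and compare its expression with the mutant's.

Keep the recordings you already have, because a mutant that responds regardless of recent feeding could be a phenotype worth following up.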